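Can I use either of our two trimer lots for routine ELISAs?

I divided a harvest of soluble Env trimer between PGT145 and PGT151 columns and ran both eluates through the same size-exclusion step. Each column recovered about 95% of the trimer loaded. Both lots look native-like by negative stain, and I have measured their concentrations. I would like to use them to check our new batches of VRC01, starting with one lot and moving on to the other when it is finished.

Yes, go ahead. Column choice can alter binding at distant epitopes, including the CD4 site, when each antibody retains a different subset of a glycosylated antigen. That requires a meaningful share of the molecules to be left behind. Your columns each recovered about 95% of the same harvest, so the two lots contain essentially the same population and any shift should be small. Use equal concentrations, include your usual VRC01 reference curve, and overlap the lots on one plate as you would for any reagent change.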